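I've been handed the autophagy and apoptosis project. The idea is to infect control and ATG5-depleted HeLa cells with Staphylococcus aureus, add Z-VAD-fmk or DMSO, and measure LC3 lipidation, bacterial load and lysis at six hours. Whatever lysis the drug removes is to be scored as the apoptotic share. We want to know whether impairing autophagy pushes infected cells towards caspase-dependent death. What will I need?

Above all, I need to test the requirement for caspases without the inhibitor. I'll try parental and caspase-deficient cells, each with and without ATG5 depletion, infected side by side. Within each ATG5 condition, I'll subtract percent lysis in the deficient cells from that in the parental cells. A larger gap after depletion would support the crosstalk we have in mind.

The drug subtraction can't do this job. Z-VAD-fmk also inhibits purified staphopain A, and that bacterial protease speeds the death of infected HeLa cells. If the same inhibition occurs in cells, which remains to be shown, our "apoptotic share" could include an effect on the bacterium.

Equal loads wouldn't reassure me. There is a strain in which losing staphopain A removes four-fifths or more of six-hour lysis with no detectable shift in intracellular numbers. A cleaved caspase band wouldn't settle it either, since an active caspase may be dispensable.

I'll rename the drug readout "Z-VAD-fmk-sensitive lysis" and request the deficient line before starting the crosstalk experiments.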